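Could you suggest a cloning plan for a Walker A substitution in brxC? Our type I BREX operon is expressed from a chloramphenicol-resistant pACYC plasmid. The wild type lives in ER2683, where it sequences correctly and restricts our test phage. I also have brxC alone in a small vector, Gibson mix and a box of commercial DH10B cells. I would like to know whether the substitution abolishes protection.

Most people would recover the assembly in DH10B and move it to ER2683 afterwards, but that route can give nothing except broken operons. The active system may harm some hosts, allowing defective copies to take over. High competence and recA deficiency are no guarantee against this, and a stray inactivating change would look exactly like the result you are testing for.

1. Prepare competent ER2683 as your first host. This choice matters most, because you know that this strain keeps your system intact and active. Accept a lower colony count.
2. Introduce the substitution into your small brxC vector and confirm it by sequencing.
3. Amplify the mutant gene, and amplify the remainder of the operon plasmid as two overlapping pieces. Gel-purify all three and assemble them. Set up a wild-type assembly alongside.
4. Transform both reactions directly into ER2683. Recover as usual and plate on 25 µg/mL chloramphenicol.
5. Sequence the entire plasmid from several colonies, since damage can sit far from the edit or the joins. Freeze verified clones in ER2683.
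6. Titre phage on the mutant, the wild type, an empty-vector strain and a brxC deletion, using at least three biological replicates. Divide the empty-vector titre by each test titre to obtain fold protection.

If clones keep showing assorted inactivating changes, try another host before screening more or calling the substitution toxic. Your parallel assembly will guide you. Damage in both constructs points to the host, damage confined to the mutant points to the substitution, and the same error in every clone points to a template or primer.

This advice rests on limited, qualitative experience, and the mechanism has not been tested. ER2683 will not necessarily suit other defence systems. The reason to use it here is your own record with the wild type.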